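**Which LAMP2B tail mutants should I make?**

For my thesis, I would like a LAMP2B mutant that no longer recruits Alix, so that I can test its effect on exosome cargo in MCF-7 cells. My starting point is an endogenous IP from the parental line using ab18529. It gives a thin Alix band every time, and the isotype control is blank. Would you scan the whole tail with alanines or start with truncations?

**Best answer:** Pulldowns with ab18529 can contain substantial LAMP2A, which associates with Alix and CD63, even when the isotype control is blank. You could therefore be mutating the wrong isoform.

Before cloning, probe your eluate with anti-LAMP2A ab18528. The cross-reactivity evidence is thin, so your own lot needs checking. If LAMP2A shows up, knock it out through exon 9A and redo the IP, making sure the lysate still contains LAMP2B and Alix. Design mutants only if Alix still comes down and is lost when you remove LAMP2B. If it disappears with LAMP2A, pursue that isoform.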